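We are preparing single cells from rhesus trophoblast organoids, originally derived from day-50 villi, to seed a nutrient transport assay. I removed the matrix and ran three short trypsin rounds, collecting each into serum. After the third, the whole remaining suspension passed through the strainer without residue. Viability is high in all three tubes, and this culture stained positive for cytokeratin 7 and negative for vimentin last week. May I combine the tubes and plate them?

Yes, combine all three and plate as you normally would.

Stopping at three rounds is a concern when you are isolating cells directly from pieces of early rhesus placenta. Mild trypsin can leave the best trophoblasts in those pieces until later rounds, while the first collections contain many cells that stain for both of your markers. In that setting, you would keep going and build your stock from the late digests.

Your organoids, however, have dissociated completely. With nothing left on the strainer, the cells available to you are already in the tubes, and your recent staining gives no reason to exclude the first one.

Spin the pooled suspension gently, resuspend it in your assay medium, and take a fresh viable count. Divide the number of cells wanted per well by the viable cells per millilitre to get the seeding volume in millilitres. Mix between dispenses so that the wells receive similar numbers. Check attachment tomorrow, and start the transport measurements once the cultures reach your usual coverage.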